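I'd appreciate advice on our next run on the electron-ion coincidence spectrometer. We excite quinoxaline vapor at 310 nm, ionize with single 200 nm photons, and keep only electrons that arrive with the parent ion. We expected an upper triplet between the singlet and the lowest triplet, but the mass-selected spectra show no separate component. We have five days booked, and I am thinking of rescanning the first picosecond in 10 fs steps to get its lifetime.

First establish that you can ionize it, because finer steps cannot reveal a long-lived state that yields no electrons. For each state, compute the leading configuration and delete the excited electron. That identifies the cation it favors, which lies high when the hole is deep. Watch especially for triplets with no low singlet of matching configuration. Calculate the energy needed to reach that cation at the excited state's geometry. If it approaches or exceeds your 6.2 eV, suspect a blind spot, and check with transient absorption or an extreme-ultraviolet source instead.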